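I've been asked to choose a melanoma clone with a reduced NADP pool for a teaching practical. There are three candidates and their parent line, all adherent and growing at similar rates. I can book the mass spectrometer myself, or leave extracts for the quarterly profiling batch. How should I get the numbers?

Whatever sits between harvest and readout has time to react, and I can't assume that preparation halts it. Even boiled in detergent, the protein partners SpyCatcher and SpyTag can apparently keep bonding in storage. My cofactors would probably decay and interconvert, perhaps unequally between lines, so I could pick a clone whose pool is actually larger.

Since untargeted profiling can mistake the direction, I'll book targeted LC-MS. Five fresh wells per line will get cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid for three minutes on ice, then 9 µL of 15% ammonium bicarbonate per 100 µL. I'll measure both forms that day, normalize to protein, and check spike recovery and related metabolites before naming a clone.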